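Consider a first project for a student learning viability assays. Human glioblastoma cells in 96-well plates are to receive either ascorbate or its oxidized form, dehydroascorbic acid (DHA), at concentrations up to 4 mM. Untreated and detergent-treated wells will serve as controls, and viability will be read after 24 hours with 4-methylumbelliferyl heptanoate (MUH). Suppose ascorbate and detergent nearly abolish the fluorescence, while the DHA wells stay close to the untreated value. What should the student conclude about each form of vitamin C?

Most beginners would repeat the dramatic ascorbate result and record DHA as harmless. Yet it is the DHA result that needs checking. In glioblastoma cultures given 4 mM DHA for 24 hours, MUH fluorescence barely moves, while the protein stain sulforhodamine B (SRB) falls by up to about half in the same wells. The detergent and ascorbate wells give no warning, because an assay can register a near-total kill and still overlook a partial loss. MUH reports esterase activity, which follows cell number only within the linear range and while activity per cell stays constant.

The student should therefore take two measurements from every well.

1. At the end of treatment, wash the cells with phosphate-buffered saline (PBS).
2. Add 100 µg/mL MUH in medium without serum or phenol red, and incubate for one hour at 37 °C.
3. Read the fluorescence at 460 nm, and keep the plate.
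4. Immediately wash twice with cold PBS, then fix in 10% trichloroacetic acid for 30 minutes at 4 °C.
5. Stain with SRB by the standard procedure, rinse away unbound dye, dissolve the bound dye and read its absorbance.
6. For each assay separately, calculate 100 × treated signal / mean untreated signal.
7. Compare the two percentages, beginning with the highest DHA dose.

If SRB drops by more than the scatter among replicates while MUH stays level, MUH has missed an effect. Describe that effect as a reduction in attached cell protein, since the stain cannot distinguish death from slower growth or detachment.

The ascorbate result can stand as measured. MUH detects its strong toxicity correctly, and DHA is far less toxic by either assay. For DHA, the student should put both curves in the notebook and, where only SRB falls, write the conclusion from SRB.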